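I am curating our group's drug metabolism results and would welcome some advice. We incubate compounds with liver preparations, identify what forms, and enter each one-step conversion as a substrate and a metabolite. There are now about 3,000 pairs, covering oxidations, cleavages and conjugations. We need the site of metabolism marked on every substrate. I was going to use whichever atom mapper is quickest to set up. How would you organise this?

Choose the mapper deliberately, beginning with maximum common substructure (MCS) alignment. Your pairs give added atoms no source, and RXNMapper can assign existing atoms to those positions. That is the likely reason it gives roughly three times as many partly correct labels. LocalMapper performs about like MCS. This ranking rests on one database, so compare candidates against hand labels, counting exact, partial and neighbour-only matches separately. Accepting any overlap hides the errors.

Next, standardise charges and tautomers, compare heavy-atom counts and test containment. For additions, mark atoms gaining a neighbour, having first detected glutathione conjugates and marked the atom receiving sulfur. For losses, mark the departing carbon, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon. For remaining pairs, mark hydrogen or charge changes if the skeletons match, and otherwise changed environments under a looser MCS. Include symmetry equivalents and log each rule used.

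Finally, audit about 140 random pairs, and direct further review at the complex cases, where roughly one in five may be wrong.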